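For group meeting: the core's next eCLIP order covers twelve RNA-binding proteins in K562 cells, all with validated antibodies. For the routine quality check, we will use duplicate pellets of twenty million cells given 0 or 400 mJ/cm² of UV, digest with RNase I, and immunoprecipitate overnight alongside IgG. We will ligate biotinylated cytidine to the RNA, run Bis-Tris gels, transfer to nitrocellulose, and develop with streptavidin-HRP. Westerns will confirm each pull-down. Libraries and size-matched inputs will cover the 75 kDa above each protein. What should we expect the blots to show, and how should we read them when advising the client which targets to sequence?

For a good target, we expect a UV-dependent smear starting near the protein's size and extending upward, with little in the IgG or unirradiated lanes. At about a third of a kilodalton per nucleotide, our 75 kDa window holds RNA up to roughly 220 nucleotides. Brightness will vary widely with abundance and crosslinking efficiency, so a faint smear need not mean a poor library.

Endogenous biotinylated proteins could light up with streptavidin, but they should form sharp bands that also appear without UV. Free RNA is mostly lost on nitrocellulose, and any remainder should show in that same control. Failed pull-downs will be evident on the Westerns, so none of these seems likely to fool us.

The harder question is whose RNA we are seeing. Typically only around a percent of a protein crosslinks, and that fraction can differ a hundredfold between proteins. A partner recovered at one twentieth of the target's level could therefore supply most of the signal if it crosslinks well. Its RNA would be UV-dependent, absent from IgG and enriched over the size-matched input, while the Western would still look perfect. Many RNA-binding proteins run between 40 and 120 kDa, so a smear spanning 75 kDa could easily conceal one, even a smaller protein shifted upward by its RNA. We doubt this affects most of the twelve, but antibody validation does not tell us which are vulnerable.

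We will add a high-RNase lane for each target, using a portion of the crosslinked lysate, to collapse the smear towards the protein carrying it. We will recommend sequencing where the UV-dependent signal condenses mainly within about 10 kDa above the Western band. Where a strong second band lies in or just below the excision window, we will advise that the library may reflect several proteins, and where no signal exceeds the controls, we will advise holding that target back.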